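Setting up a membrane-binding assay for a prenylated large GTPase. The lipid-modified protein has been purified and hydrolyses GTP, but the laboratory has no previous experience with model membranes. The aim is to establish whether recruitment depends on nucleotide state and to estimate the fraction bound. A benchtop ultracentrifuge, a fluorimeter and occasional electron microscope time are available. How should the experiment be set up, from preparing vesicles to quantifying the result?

Use liposome co-flotation, because activated large GTPases can polymerise and pellet without binding membranes.

- Dry brain polar lipids with 0.2% rhodamine-PE under nitrogen, then under vacuum for two hours. Hydrate at 4 mg/ml in 25 mM HEPES pH 7.4, 150 mM NaCl, 5 mM MgCl2 and 1 mM DTT. Freeze and thaw five times, then extrude 21 times through 100 nm pores.

- Mix 2 µM protein with 1 mg/ml lipid, then add nucleotide at 1 mM. Compare none, GDP, GTP, GTPγS and GDP with 300 µM AlCl3 and 10 mM NaF, for 15 minutes at room temperature. Include controls without lipid and, ideally, with unprenylated protein.

- Bring each to 30% sucrose in 250 µl, then overlay with 200 µl of 25% sucrose and 50 µl of buffer. Keep magnesium, nucleotide and any AlFx in every layer. Spin at about 200,000 g for an hour, preferably in swinging buckets.

- Collect bottom, middle and top fractions and run equal proportions on a gel. The fraction bound is top signal over total, minus the lipid-free background. Check lipid recovery by fluorescence and repeat three times.

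Flotation underestimates transient binding, especially as GTP runs out. For that condition, follow FRET from tryptophan to vesicles containing 5% dansyl-PE in the fluorimeter. Save microscope time for negative stain of the best condition.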